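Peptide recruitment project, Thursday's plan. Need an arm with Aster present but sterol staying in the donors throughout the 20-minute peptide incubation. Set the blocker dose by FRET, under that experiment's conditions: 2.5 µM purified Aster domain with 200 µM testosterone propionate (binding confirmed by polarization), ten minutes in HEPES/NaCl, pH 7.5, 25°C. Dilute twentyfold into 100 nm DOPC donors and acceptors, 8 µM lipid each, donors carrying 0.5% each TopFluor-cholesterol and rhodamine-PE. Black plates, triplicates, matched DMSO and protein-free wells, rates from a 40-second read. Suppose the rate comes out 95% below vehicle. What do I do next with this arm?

Before I trust a nearly flat trace, could it be flat for the wrong reason? Testosterone propionate absorbs in the ultraviolet, well away from either dye, so optical interference is unlikely. DMSO is matched, and the protein-free wells cover spontaneous exchange. The 200 µM preincubation pushes solubility, but polarization supports real binding, and I have no particular sign that protein is being lost. I can reasonably take the early inhibition at face value.

What I need, though, is sterol still in the donors at twenty minutes, and I have watched only one thirtieth of that. Even if inhibition holds perfectly steady, 5% activity for 1,200 seconds equals a full minute of uninhibited transfer. If vehicle moves appreciably within my 40-second read, that is a substantial leak. After dilution I have 125 nM Aster and only 40 nM labeled sterol, so very little turnover is needed to redistribute the pool.

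And the inhibition may not hold steady. I load the protein at 200 µM blocker, then drop to 10 µM in the presence of membranes that can take up a greasy steroid ester and supply competing sterol. A complex that comes apart over a few minutes would look almost the same at 40 seconds as one that stays blocked. Polarization under the loading conditions cannot separate those cases. Recovery is only a risk, since I don't know the off-rate, but it would add to the residual transfer I already expect.

So I won't commit this arm to the peptide experiment yet. I'll repeat the same preincubation and dilution and follow FRET for the full twenty minutes, alongside vehicle and protein-free wells, reading sparsely to limit bleaching. I'll judge accumulated transfer as a fraction of the vehicle plateau, and accept the dose only if the blocked trace stays close to protein-free throughout. I think it is more likely than not to drift too far, and one longer plate read will tell me before I spend any peptide.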